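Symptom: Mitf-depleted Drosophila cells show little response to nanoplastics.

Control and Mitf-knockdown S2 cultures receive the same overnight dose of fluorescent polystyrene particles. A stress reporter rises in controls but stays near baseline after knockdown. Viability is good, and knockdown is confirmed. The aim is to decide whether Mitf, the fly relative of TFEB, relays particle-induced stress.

Calling Mitf a stress relay could mistake missing particles for missing signaling. Mouse fibroblasts lacking TFEB and TFE3 can internalize less even when fed. That finding varies across laboratories, so test it in your fly cells.

Remedy: Measure internal particle signal per milligram of protein, excluding surface fluorescence and subtracting vehicle background. Sample early as well as overnight. Adjust each culture's concentration until loads match, keeping duration fixed, and reread the reporter. A persistent difference supports signaling after entry, while its disappearance suggests delivery. If loads cannot be matched, draw neither conclusion.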